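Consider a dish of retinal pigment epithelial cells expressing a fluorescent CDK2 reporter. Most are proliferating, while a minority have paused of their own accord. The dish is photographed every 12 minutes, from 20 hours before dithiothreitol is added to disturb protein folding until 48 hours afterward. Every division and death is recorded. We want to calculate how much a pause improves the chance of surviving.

Stress diverts a fraction f of cycling lineages into quiescence, so their pooled survival is f × Sc + (1 − f) × Sp, where c means converting and p persistently cycling. Let already quiescent survival be Sq. If Sc = Sq, subtraction gives an apparent advantage of (1 − f)(Sq − Sp). When three quarters convert, pretreatment labels therefore reveal only a quarter of the gap. Recover it by following CDK2 after dosing and estimating all three survivals separately. Then test causation with p21 knockouts: lacking spontaneous quiescence, they should suffer extra deaths under stress, beyond any seen in vehicle.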